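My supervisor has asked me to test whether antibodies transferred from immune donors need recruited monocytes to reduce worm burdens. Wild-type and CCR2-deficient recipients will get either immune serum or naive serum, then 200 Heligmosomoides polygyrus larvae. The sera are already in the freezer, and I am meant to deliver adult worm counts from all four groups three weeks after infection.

My naive-serum knockouts are effectively unvaccinated, so they could die with intestinal bleeding during larval emergence on days 7–9. Vaccinated knockouts survive and clear infection, but I cannot assume serum does the same. With so little evidence, I will pilot both knockout groups, with humane endpoints and close checks on days 6–10. If mice are lost, I will measure establishment in matched groups on days 5–6. Provided they survive, the two immune-serum groups become my main late comparison, with naive-serum wild types confirming infection. I will report survival beside every count.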